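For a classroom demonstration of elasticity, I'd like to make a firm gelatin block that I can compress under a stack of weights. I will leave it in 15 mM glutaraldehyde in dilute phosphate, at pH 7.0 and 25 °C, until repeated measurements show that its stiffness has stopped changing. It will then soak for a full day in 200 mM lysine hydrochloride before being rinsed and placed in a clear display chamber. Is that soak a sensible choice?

Keep the day-long soak in 200 mM lysine hydrochloride. Make up the bath at pH 7.0, move the block into it once the stiffness has leveled off, and leave it for the 24 hours you intend. Expect a yellow-brown color to develop.

The dose deserves more thought when someone needs to catch a gel partway through cross-linking. The salt supplied with lysine hydrochloride slows the coloring reaction, so that in protein-free solution at your glutaraldehyde level, pH and temperature, 200 mM colors less quickly than 20 mM, with the best speed at around 50 mM. A person working against the clock should start from 50 mM and treat the quench as further reaction time.

Your block will already have reached its final stiffness. You have no intermediate state to preserve, and a little continued cross-linking costs you nothing. Given a day, solutions with 100–200 mM reach practically the same color, so the slow start is irrelevant to your purpose. You don't need to compare doses or measure rates. Soak it, rinse it and set up the demonstration as planned.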